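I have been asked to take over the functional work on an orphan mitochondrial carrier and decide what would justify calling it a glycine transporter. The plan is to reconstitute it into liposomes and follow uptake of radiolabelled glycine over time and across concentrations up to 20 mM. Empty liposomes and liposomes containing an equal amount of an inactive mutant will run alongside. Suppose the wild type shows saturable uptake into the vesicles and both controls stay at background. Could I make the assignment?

Glycine and a mitochondrial carrier together make me pause. At 10 to 50 mM, glycine raises the melting temperatures of carriers that have unrelated substrates. If my evidence were a small thermal shift, I would need to see how several other family members responded before treating it as a lead.

But what I will measure is glycine entering vesicles. No melting temperature comes into the argument, and a transport assay is exactly where a promising thermal hit would be sent next. The empty liposomes account for leakage and label sticking to lipid. The inactive mutant shows whether uptake needs a working carrier, and saturation is what I would expect from a limited number of transport sites. Melting a set of other carriers would add nothing to that conclusion.

I will take initial rates from the linear part of each time course, subtract the empty-liposome rates, and fit rate against concentration to estimate Km and Vmax. If the wild type and controls behave as supposed, I will report that the protein transports glycine.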